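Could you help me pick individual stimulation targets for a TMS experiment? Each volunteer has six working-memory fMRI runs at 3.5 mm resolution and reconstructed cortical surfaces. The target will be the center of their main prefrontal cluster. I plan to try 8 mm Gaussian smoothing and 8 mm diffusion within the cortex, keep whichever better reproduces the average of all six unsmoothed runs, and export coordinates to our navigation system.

Hold off on exporting coordinates, because that contest may simply reward the weaker filter. Your voxels are about as thick as cortex, so confined diffusion averages far fewer of them than a Gaussian of equal FWHM. An unsmoothed reference containing the tested run probably favors light smoothing too.

Build the reference from three runs and test on the others. Include no smoothing and both filters at 3, 6, 9 and 12 mm.

Next, pass many unit-variance white noise volumes through each volunteer's pipelines, including resampling. In each gray matter voxel, N = 1/output variance is the effective number of voxels averaged. Add narrower Gaussians matching the diffusion filter's median N. Real noise is spatially correlated, so check the match against residual variance in your scans.

Plot Dice, correlation and absolute error against N. Credit the cortical boundaries only if diffusion leads at matched N. If neither filter beats no smoothing, keep unsmoothed maps as a candidate. Check between-run stability of the cluster centers separately, then choose the pipeline and export targets.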